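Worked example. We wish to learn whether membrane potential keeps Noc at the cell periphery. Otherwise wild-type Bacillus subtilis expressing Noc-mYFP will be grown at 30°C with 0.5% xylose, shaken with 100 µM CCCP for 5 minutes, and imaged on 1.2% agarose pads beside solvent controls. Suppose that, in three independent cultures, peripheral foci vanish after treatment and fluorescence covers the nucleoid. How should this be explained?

I notice that Noc leaves the periphery but stays on the nucleoid, so it has lost its membrane contact while remaining fluorescent and able to associate with DNA. That fits its weak N-terminal amphipathic helix, a type of anchor whose binding can depend on membrane potential.

What else differs from the solvent control? CCCP can drain ATP as the synthase runs backwards, and the control will not cancel that. Noc is not an ATP-driven protein, although it uses CTP to assemble on DNA and engage the membrane, so an indirect effect is possible. However, CTP is normally present at very roughly millimolar levels, against binding in roughly the tens of micromolar. Abolishing the foci this way would require most of that pool to disappear within five minutes. ATP may fall appreciably, but such deep CTP depletion is less likely than a direct response to depolarisation, which occurs within seconds.

CCCP also collapses the pH gradient, and a more acidic cytoplasm can dim YFP. Near neutral external pH, though, I expect modest dimming throughout the cell, which would not move fluorescence from the periphery onto the nucleoid.

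Then I consider whether the pads treat both samples equally. Treated cells could recover as CCCP diffuses into a drug-free pad, while controls could depolarise as oxygen runs short under the coverslip. These errors do not cancel, but both would shrink the contrast, so neither explains the result.

I would conclude that membrane potential most likely maintains Noc's peripheral attachment. Depolarisation weakens the helix's hold, releasing Noc-DNA complexes from the membrane and leaving Noc over the chromosome. To sharpen the attribution, I would expect valinomycin with suitable potassium to reproduce the effect, nigericin to spare the foci, and CCCP still to work in an ATP synthase mutant.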